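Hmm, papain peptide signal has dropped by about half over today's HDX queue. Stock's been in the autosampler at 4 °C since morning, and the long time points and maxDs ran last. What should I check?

Check the stock for self-digestion first, since papain retains some activity at 4 °C, especially with cysteine or DTT present. However, run order and sample type are confounded, and digestion during long labeling or maxD preparation is at least as plausible. Partly unfolded papain is an excellent substrate for the rest, and even 6 M guanidine may not stop cleavage quickly enough.

The quickest test is to inject undeuterated samples from the old stock and a fresh aliquot back to back, comparing both with this morning's. If only the old stock is low, it has degraded or precipitated, so spin it and check intact mass or a gel, adding E-64 before SDS. If both are normal, the loss occurs during labeling or denaturation. If both are low, inject a peptide standard: a weak response points to the source or trap, and a normal one to the pepsin column. Also compare whole envelope areas, since deuteration lowers peak heights by spreading the signal.

Next time, use freshly thawed aliquots, randomize the order, and repeat a reference injection throughout. If the experiment allows, block papain with a small molar excess of E-64. Make maxDs both with and without E-64, adding it before the denaturant. Peptides rescued by E-64 indicate self-digestion, so take their values from the inhibited tube. E-64 binds covalently and can hide the catalytic cysteine peptide, so take that value from the uninhibited tube if it survives.

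Today's data may be usable, since halved intensity alone doesn't shift centroids. Repeat one early and one long time point with fresh stock, and remake the maxDs if you find fragments.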